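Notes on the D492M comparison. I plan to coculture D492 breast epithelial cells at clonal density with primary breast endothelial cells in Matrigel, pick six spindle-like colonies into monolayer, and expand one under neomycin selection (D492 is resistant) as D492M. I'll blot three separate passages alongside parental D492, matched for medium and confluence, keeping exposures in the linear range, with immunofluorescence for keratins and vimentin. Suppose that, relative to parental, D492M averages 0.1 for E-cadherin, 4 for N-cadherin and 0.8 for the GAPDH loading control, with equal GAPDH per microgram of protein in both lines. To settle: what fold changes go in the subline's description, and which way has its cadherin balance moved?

Following the material from the gel onwards, your picked colonies could bring along endothelial cells, which contain vimentin and N-cadherin and lack E-cadherin. They would have to make up much of the lysate to produce this profile, and primary cells without resistance should disappear during neomycin selection and expansion. Stray epithelial D492 would survive, but would shrink the difference, and your keratin and vimentin staining would reveal a substantial mixture.

Expanding one colony then leaves the other five behind, so its exact marker levels may be peculiar to that clone. That would matter if you were describing spindle-like colonies in general. Here you are describing D492M itself, and three passages of that line are the appropriate material.

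At harvest, cadherins could be clipped by trypsin or left in an insoluble junctional pellet. To erase the E-cadherin difference, you would have to recover it about eight times less efficiently from D492M, while still recovering abundant N-cadherin. That is implausible with matched handling, and lysing directly on the dish in SDS buffer avoids both losses. On the blot, each cadherin is compared with itself using the same antibody in the linear range, so transfer efficiency and antibody affinity largely cancel. Finally, because GAPDH per microgram is equal in the two lines, its value of 0.8 means that the D492M lanes carried 20% less protein, and dividing by it is the right correction.

Report E-cadherin as 0.1/0.8 = 0.125 times parental, an eightfold decrease, and N-cadherin as 4/0.8 = 5 times parental, a fivefold increase. The balance has moved towards N-cadherin, with the N-to-E ratio about 40-fold higher than in D492, consistent with the cadherin switch of an epithelial-to-mesenchymal transition. That figure is a change relative to the parent, rather than a molar ratio of the two proteins.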